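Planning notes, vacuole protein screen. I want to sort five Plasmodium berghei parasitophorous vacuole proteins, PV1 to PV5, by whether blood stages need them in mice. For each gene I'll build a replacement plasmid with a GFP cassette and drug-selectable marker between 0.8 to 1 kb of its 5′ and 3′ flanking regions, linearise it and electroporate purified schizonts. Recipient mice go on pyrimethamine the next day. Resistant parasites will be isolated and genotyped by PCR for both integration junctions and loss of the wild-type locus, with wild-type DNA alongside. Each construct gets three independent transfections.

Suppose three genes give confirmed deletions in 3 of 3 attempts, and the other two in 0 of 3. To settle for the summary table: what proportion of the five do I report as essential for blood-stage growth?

Your three successes show that transfection, selection and genotyping work, but they use different loci and homology arms from the two failures, so locus-specific problems don't cancel. One possibility is that those two loci resist recombination. That would require integration to be so poor that three independent attempts yielded nothing. In P. berghei, linear constructs with 0.8 to 1 kb arms target ordinary loci reliably, and essential genes are much more common than inaccessible ones. Your clean split between 3 of 3 and 0 of 3 also gives no hint of marginal efficiency.

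The other difference is that a mutant must grow well enough to be recovered. A severely impaired one could be missed, although moderately slow mutants usually emerge under selection, just later. That limits how literally "essential" should be read, but it still means the gene matters greatly to blood stages.

Report two of five, or 40%, as likely essential, and three of five as dispensable. Footnote the two as "refractory to deletion in three independent transfections", since that is the evidence. If you later want a firmer claim for either gene, tagging the locus would confirm accessibility, and conditional depletion would demonstrate the requirement directly.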